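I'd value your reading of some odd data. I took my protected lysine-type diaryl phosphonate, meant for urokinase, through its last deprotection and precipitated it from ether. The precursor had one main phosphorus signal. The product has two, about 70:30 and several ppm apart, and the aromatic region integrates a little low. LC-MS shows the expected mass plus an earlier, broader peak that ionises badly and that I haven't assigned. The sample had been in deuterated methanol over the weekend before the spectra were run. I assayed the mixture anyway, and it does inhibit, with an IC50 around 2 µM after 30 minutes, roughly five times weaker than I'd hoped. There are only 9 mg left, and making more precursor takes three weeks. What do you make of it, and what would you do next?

My best bet is that about 30% has hydrolysed to the monoaryl phosphonic acid, which would elute early, ionise poorly and barely inhibit. The low aromatic integral suggests loss during deprotection or workup, with the phenol washed away by ether. Weekend methanolysis comes second, since phenol released in the tube would still integrate. Diastereomers wouldn't normally be several ppm apart.

Check your existing LC-MS data first. For phenyl esters, hydrolysis gives a mass 76 lower, best confirmed in negative mode, while exchange with deuterated methanol gives one 59 lower. The acid's phosphorus signal should lie upfield of the parent, whereas the mixed ester should appear downfield, often as two lines.

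Either way, evaporate the methanol cold and purify by reverse-phase HPLC in acetonitrile and water with 0.1% TFA, trying 1 mg first. Freeze-dry immediately, and you might recover 4 to 5 mg, ample for assays. Store the salt dry and use DMSO for NMR and stocks. I wouldn't remake precursor yet. If you eventually do, and your last step used hydrazine, which can cleave these esters, consider carrying the amine as an azide and releasing it with polymer-supported triphenylphosphine in wet THF.

Purification probably won't recover the whole fivefold, as 70% purity only corrects 2 µM to about 1.4 µM. Reassay with 10, 30 and 60 minute preincubations and a reference inhibitor, and check survival in buffer by LC-MS. If it is stable and still weak, that is probably its real potency, and a guanidinophenyl side chain is the better next analogue for urokinase.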